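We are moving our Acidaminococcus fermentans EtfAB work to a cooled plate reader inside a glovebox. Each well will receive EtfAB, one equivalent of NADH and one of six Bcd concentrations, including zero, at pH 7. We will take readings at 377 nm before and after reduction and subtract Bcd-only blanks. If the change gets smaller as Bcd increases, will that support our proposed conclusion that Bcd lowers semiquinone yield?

Each well's reading sums the absorbance of every flavin and the remaining NADH, so it isn't a radical count. With Bcd, 377 nm barely changes although semiquinone yield rises, and your conclusion wouldn't follow. Binding probably helps hide the radical by weakening its absorbance, which a Bcd-only blank cannot correct. Add wells of preformed semiquinone with Bcd and compare them with the summed separate spectra. If they disagree, or your reaction wells barely change, freeze matched endpoints with and without Bcd and draw your conclusion from calibrated electron paramagnetic resonance counts.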